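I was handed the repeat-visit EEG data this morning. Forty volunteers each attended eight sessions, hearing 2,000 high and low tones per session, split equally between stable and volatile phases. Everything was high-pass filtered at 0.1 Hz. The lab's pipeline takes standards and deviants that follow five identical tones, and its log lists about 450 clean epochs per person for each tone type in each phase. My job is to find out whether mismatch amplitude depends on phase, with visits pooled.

Do I need to loosen the labelling? Demanding five predecessors causes trouble when it leaves only 50 or 60 lightly filtered trials per cell, because a small phase difference can then disappear in the noise. In that case I would require just two.

Here, eight visits supply about 450 per cell. With equal counts, each person's interaction error is 2σ/√n, where σ is single-trial noise, so mine is roughly a third of that marginal case. I will keep the five-tone pipeline, subtract standards from deviants within each phase, and compare the differences.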